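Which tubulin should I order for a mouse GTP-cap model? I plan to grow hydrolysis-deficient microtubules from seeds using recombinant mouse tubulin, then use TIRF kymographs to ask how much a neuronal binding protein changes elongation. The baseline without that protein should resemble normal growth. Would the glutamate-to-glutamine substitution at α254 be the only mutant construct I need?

Order αE254N and matching wild type too. In human α1B/βIII, αE254Q alone elongates and nucleates too quickly and curves more with EB3, whereas 20% Q with 80% N assembles like wild type. Take that as your starting ratio for mouse.

Compare its seeded growth with wild type at 10 µM total tubulin. Inspect decoration with 40 nM fluorescent EB3, in a separate chamber if your assay omits EB3. Try less Q for fast or curved growth, and more for slow growth or segmented binding. If growth matches and decoration is even, keep 20% as your baseline.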